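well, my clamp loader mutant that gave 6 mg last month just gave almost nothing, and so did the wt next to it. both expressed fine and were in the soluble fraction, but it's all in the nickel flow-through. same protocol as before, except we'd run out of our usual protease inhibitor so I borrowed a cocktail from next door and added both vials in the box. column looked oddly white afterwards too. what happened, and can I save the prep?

The borrowed cocktail almost certainly included EDTA, which often comes as a separate second vial. It strips nickel off the resin, explaining both the white column and the two proteins flowing through. The box label should confirm it, and the prep is probably recoverable if you kept the flow-through cold.

1. Keep both flow-throughs on ice and aim to reload today. Add 1 mM PMSF or an EDTA-free cocktail, and save a gel sample.

2. Recharge the column. Wash with five column volumes of water, apply one of 100 mM nickel sulfate, then wash with five each of water, elution buffer and binding buffer. It should be blue-green again. Fresh resin works too.

3. Remove the EDTA before reloading, or it will strip the column again. Dialyse against at least 20 to 50 volumes of cold binding buffer with two changes, about two hours each, or desalt if the volume is small. Keep your usual salt and glycerol so the complex stays soluble.

4. If the volume is awkward, add MgCl2 to about twice the EDTA concentration and recheck that the pH is 7.5 to 8. This is quicker but less reliable, because EDTA still prefers nickel. An EDTA-tolerant resin such as Ni Sepharose excel is a better shortcut if you can borrow some.

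5. Test 1 ml on about 50 µl of resin and run the eluate on a gel. If it binds, load the rest, keeping the flow-through again. Use separate resin for mutant and wild type so you don't carry over activity.

If it still won't bind and the resin pales, dialyse further. If the resin stays blue, check the pH and drop the imidazole to 5 to 10 mM. Failing that, lower the salt to about 100 mM and capture on heparin or ion exchange, both of which tolerate EDTA.

After the extra time in lysate, check that all subunits are present and unclipped, and compare the rescued wild type's activity with an earlier prep before trusting the mutant's.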